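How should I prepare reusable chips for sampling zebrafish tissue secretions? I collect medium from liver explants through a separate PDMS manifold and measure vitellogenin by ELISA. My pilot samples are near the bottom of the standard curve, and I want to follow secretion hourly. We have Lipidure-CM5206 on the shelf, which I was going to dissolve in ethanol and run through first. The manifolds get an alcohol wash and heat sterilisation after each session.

Make up the polymer in nine parts chloroform to one part absolute ethanol by volume. With ethanol as the only solvent, you may lose as much protein to the PDMS as if you had skipped coating. The working explanation is that chloroform expands the silicone, which then closes around the polymer as it dries.

For a small 0.5 wt% batch, use 36 mg in 4.5 mL chloroform and 0.5 mL ethanol. Handle it in a fume hood with glass and PTFE. Push it through the fully bonded manifold and empty it promptly, practising on a reject to make sure the layers hold. Air it out, then apply vacuum until its size is back to normal and its weight levels off. Sterilise it and give it a buffer rinse.

The blocking should outlast several of your cleaning cycles. I can't promise a figure for vitellogenin, because the little evidence available concerns labelled albumin. Send a low standard through both a fresh and a cleaned manifold and see how much comes back.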